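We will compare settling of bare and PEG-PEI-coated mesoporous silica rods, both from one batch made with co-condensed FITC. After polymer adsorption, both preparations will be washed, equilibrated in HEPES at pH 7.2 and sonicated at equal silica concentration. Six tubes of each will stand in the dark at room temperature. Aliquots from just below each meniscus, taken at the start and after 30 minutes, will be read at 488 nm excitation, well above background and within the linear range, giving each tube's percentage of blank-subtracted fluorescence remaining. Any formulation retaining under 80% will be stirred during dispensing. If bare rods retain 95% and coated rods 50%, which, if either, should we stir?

Your decision depends on fluorescence tracking the amount of silica left near the surface. Fluorescein is sensitive to its surroundings, and PEI can alter both local pH and brightness, so equal masses of the two formulations may give different signals. However, you compare each tube with its own starting value, which cancels any constant difference.

For the coated result to mislead you, brightness would have to fall during the half hour itself. Even a true retention of just 80% would need nearly 40% dimming to read as 50%. The rods are already washed and equilibrated in buffer, and they stand in the dark, so neither pH drift nor bleaching plausibly supplies that. Your readings are also linear and well above background. Aggregation might change the optical signal somewhat, but clumping on that scale would itself favour keeping the suspension mixed.

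The bare rods could look falsely stable if free dye stayed in solution while the particles sank. Yet for a true retention of 80% to read as 95%, about three-quarters of the starting signal would have to come from free dye. That is implausible for freshly washed rods with covalently incorporated FITC over 30 minutes at room temperature.

Although you might expect PEG to stabilize the particles, adsorbed PEI can neutralize or bridge negatively charged silica, so faster settling after coating is physically reasonable. With both results well clear of your threshold, there is little risk that a fluorescence artefact has reversed either call. Stir the coated rods during dispensing, and dispense the bare rods as usual.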